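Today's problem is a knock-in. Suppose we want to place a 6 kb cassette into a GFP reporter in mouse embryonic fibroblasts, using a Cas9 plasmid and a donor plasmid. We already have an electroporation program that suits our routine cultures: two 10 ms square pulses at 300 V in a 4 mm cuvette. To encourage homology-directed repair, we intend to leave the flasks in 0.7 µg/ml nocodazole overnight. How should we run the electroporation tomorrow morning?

Most of you would load the saved program, and you could lose most of your cells. That program was tuned on untreated fibroblasts, and overnight arrest makes them far more sensitive to the pulse, possibly because their microtubules are gone.

So harvest after 15 hours of drug and turn down to 250 V, keeping both pulses, 10 seconds apart. You can then hope for about four cells in five to survive. Check this by pulsing arrested cells at 75%, 85% and 100% of your usual voltage. Next day, divide each live count by that of an equally seeded, arrested, unpulsed control, and choose the voltage leaving the most live transfected cells.

Now, is the arrest worth it? It adds little knock-in. Consider instead putting 70 µg/ml nocodazole in the cuvette with untreated cells, pulsing as usual and plating without drug, which may raise apparent knock-in roughly fourfold. That estimate rests on one reporter system, and other labs' results are mixed, so run a matched DMSO control and sequence both junctions.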